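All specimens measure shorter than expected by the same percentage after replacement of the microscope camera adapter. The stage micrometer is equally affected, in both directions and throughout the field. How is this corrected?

Recalibrate the software against the stage micrometer. The new adapter almost certainly projects a smaller image onto the sensor while the software still uses the old micrometres per pixel. Because the error is uniform, one new scale factor per objective corrects it.

1. Focus on the micrometer through the eyepieces. If the adapter is adjustable, bring the camera image into focus and lock it.
2. Photograph the micrometer at your usual resolution and binning.
3. Mark a span covering most of the field, from one edge of a line to the corresponding edge of another. Divide its true length by its length in pixels, averaging three readings.
4. Save this calibration with the adapter name and date, and repeat for every objective or zoom stop.
5. Measure a different span on a fresh image. It should agree within about 1%. If the original error persists, the software is probably still loading the old profile.

Measurements made since the swap can be rescued by multiplying by the true micrometer length divided by its reading under the old calibration. For example, if 100 µm read as 80 µm, multiply lengths by 1.25 and areas by 1.25 squared. Angles and length ratios are unaffected. Redraw any scale bars on those images, and keep the old calibration for pictures taken before the change.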